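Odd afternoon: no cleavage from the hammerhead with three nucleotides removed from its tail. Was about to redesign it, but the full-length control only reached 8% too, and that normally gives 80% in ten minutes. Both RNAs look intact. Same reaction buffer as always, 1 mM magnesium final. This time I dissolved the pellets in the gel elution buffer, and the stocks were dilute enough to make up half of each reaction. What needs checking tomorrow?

Check the elution buffer recipe for EDTA. It commonly contains 1 mM, which would put 0.5 mM in the reaction and remove half the magnesium, while 2 mM would remove nearly all of it. Any salt carried over would also compete with the remaining magnesium. With the control failing, today's result says nothing about the truncation, so the redesign can wait.

The quickest test is three reactions with the full-length RNA: one exactly as today, one with extra magnesium equal to the EDTA carried over, and one with 10 mM magnesium. Sample at 1, 10 and 30 minutes, alongside an old stock in water if there is one. Recovery with the matched supplement points to EDTA, while recovery only at 10 mM suggests salt or pH contributes. Check the pH of a mock mixture too, since acidic acetate slows cleavage, and look for SDS in the recipe.

The lasting fix is to ethanol precipitate both RNAs, wash with 70% ethanol and dissolve in a smaller volume of water. Glycogen helps recovery from dilute stocks. Remeasure the concentrations and anneal as usual before adding magnesium. If the cleaned control still fails, make fresh reaction buffer and magnesium stock.

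Once the control is back near 80%, compare the two again, following the shorter one for a couple of hours to distinguish slow from dead.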